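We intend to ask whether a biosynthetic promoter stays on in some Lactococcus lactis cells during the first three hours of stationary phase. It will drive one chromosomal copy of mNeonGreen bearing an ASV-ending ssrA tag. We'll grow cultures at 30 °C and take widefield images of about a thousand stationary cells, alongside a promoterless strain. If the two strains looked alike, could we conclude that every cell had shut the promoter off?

**Best answer:** That would be an argument from absence, made with an indicator engineered to be short-lived. Rapid disposal keeps an indicator's level low even during steady production. If that level is under the detection limit, on and off give the same picture.

Your images could thus reflect the tag alone, and you might dismiss an active subpopulation that really exists. I can only raise this as a suspicion for L. lactis. It comes from S. pyogenes, where ASV, the usual E. coli compromise, makes single-copy mNeonGreen almost invisible by widefield even under a strong promoter. The effect is larger than decay predicts, and its cause hasn't been identified. There, the supposedly stable LDD ending is the better tool, since cells remain visible and lose around half their fluorescence within three hours of a translation block.

Before concluding anything, image your strain while the promoter is known to be active. Build LDD and untagged versions at the same site, using the lactococcal tag for the former, and check which clearly exceed the promoterless control. If ASV fails and LDD passes, switch to LDD and measure its decay after blocking translation. Then compare blocked and unblocked stationary cells. Continued expression should appear as brighter cells in the unblocked sample, whereas shutdown should give matching distributions.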